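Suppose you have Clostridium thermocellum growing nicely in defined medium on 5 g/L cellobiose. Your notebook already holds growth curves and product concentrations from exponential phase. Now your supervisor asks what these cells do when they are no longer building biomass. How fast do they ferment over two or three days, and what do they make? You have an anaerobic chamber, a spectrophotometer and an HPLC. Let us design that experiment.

Many of you will want to leave out the urea. That stops growth, but expect fermentation to fade after a day, with about half the sugar remaining. One unproven explanation is that ammonium activates enzymes such as pyruvate phosphate dikinase and malic enzyme. Always ask whether catabolism needs the nutrient you are taking away.

So we leave urea, phosphate, vitamins and cellobiose alone, and we restrict sulfur. Drop the sodium sulfate, and use chlorides in place of bulk magnesium or ammonium sulfate. Trace metals can stay. Your reductant, cysteine, supplies sulfur too, so take it from 0.1 down to 0.01 g/L. Keep that little bit, deoxygenate thoroughly, and do not reach for sulfide, which is more sulfur.

Next, wash growing cells anaerobically and resuspend them at an OD600 of 0.6 to 0.7. Set up two controls. Complete medium should reach about 2.5 to 3. Low-sulfur medium without sugar shows what stored glycogen contributes, which should be almost nothing.

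Your test cultures will roughly double on leftover sulfur. If they go much further, suspect carryover. Sample often, find where the OD levels off, and start your clock there.

From then on, measure cellobiose, glucose, acetate, ethanol and lactate, which becomes a major product. Why glucose? Cells release some unfermented, and two glucoses equal one cellobiose. Fermented cellobiose is therefore moles consumed minus half the moles of glucose released. Divide product by that to get yield. For a specific rate, divide fermented cellobiose per liter by biomass concentration and elapsed time. Do this interval by interval, because rates decline, faster at 55 °C than at 45 to 50 °C.

Finally, describe your cells as sulfur-limited. These amounts come from a single laboratory, so run a pilot to see that fermentation outlasts the first day, and supply more sugar if little survives to the plateau.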